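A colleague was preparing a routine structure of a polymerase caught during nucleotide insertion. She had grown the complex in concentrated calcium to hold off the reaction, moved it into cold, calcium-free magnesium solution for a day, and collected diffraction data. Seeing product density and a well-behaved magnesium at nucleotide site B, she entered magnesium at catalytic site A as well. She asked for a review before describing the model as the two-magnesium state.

The review found that neither observation identifies the ion at A. Site B can exchange on its own, perhaps along with the nucleotide. Product builds up over the entire soak, whereas metal occupancy records only the instant of freezing. Site A could still be about three-quarters calcium.

She should rebuild A with calcium and magnesium as alternatives, starting at 0.7 and 0.3 and totaling no more than one. Their B-factors should stay close to those of the surrounding oxygens, while site B and the product fraction refine separately. Other starting ratios should reach the same answer. This check matters because evidence for such high retention is limited to one crystal form.

She should also revisit her magnesium-only model for positive difference density or an oddly low B-factor, since calcium carries 18 electrons to magnesium's 10. Long contacts would not justify switching to sodium, because calcium also gives 2.3-2.5 Å. An anomalous peak would support calcium. Her two-magnesium description can stand if calcium refines away, no excess scattering remains, and loosely restrained contacts lie near 2.1 Å.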